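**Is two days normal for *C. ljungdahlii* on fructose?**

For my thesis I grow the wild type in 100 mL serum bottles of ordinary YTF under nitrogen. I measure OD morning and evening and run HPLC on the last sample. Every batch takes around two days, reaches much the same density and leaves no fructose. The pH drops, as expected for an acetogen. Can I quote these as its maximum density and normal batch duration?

You would probably understate the attainable density by more than a third and overstate the duration about twofold. Ordinary YTF contains too little iron for this species. Once that is used, cells burn fructose at a steady pace while hardly growing, so your final HPLC sample still looks fine and acidity seems a convincing explanation.

Inoculate two sets of bottles from the same preculture. Leave one unchanged and give the other 20 µM iron(II), for example 8 mg/L ammonium iron(II) sulfate hexahydrate. That dose suits 5 g/L fructose. Measure sugar and OD every two or three hours, and divide each fall in sugar by the time elapsed.

A long spell of constant consumption in the plain bottles is the warning sign. If iron makes consumption accelerate right up to depletion, quote the supplemented values and state the dose. Otherwise, try more iron and other nutrients individually, followed by tests of pH and product inhibition.

My estimates rest on sparse evidence from ventilated flasks, so let your own bottles and ingredient lots settle the size of the gain.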